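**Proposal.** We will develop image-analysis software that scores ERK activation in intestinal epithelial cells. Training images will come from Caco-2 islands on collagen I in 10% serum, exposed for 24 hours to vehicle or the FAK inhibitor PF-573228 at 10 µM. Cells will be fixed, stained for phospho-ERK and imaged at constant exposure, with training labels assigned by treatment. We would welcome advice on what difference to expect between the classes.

**Review.** The labels here depend on knowing what a perturbation does some distance from where it acts. In a system with converging inputs and internal controls, that is hard to know beforehand. The remaining connections may cancel the disturbance, or produce a net change opposite to the one intended.

The natural choice would be to label FAK-inhibited cells as having low ERK activation. If they actually have more, the software will learn an inverted scale. It could still perform well on held-out images, because those would carry the same mistaken labels.

I would expect the treated class to have more phospho-ERK. In Caco-2 cultures like these, PF-573228 can produce a rise within an hour and almost a doubling at 24 hours, even though it lowers FAK phosphorylation and slows migration. Relief of negative feedback is one untested explanation, and off-target activity is another. The literature is also divided, with falls or no change in other cell types, so the applicants should verify the direction locally.

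Please add a blotting pilot at the proposed dose, density and serum concentration. Sample at one hour and at fixation time, with matched vehicle for each. Normalize phospho-ERK and FAK-pY397 to their total proteins, confirm drug action from pY397, and analyze ERK with a two-sided test. Assign the training labels only after those results are in.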